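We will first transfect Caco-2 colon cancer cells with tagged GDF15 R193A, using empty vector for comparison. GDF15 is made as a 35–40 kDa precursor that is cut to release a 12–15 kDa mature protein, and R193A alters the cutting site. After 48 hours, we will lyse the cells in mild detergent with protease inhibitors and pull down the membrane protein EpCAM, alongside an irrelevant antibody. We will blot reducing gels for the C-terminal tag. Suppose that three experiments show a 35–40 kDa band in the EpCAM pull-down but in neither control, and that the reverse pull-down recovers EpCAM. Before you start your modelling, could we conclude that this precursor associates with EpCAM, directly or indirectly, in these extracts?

A band at 35–40 kDa is what we expect from the uncut precursor on a reducing gel, where its disulfide-linked dimer separates into monomers. EpCAM runs at about the same size, and antibody chains can also appear in pull-downs, so identity deserves a moment. However, we are detecting the tag, and the empty-vector pull-down contains the same antibody and endogenous EpCAM. Cross-reaction with either would give a band there too, and it does not.

Cleavage could continue in the cells or the lysate, since altering one arginine need not block every protease. But cutting would move the C-terminal tag onto the small mature fragment. That would weaken the precursor band and could not create it. Some mature protein might accompany the precursor in a partly processed dimer, yet the recovered material would still contain precursor, which is all we are claiming.

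Proteins also keep exchanging partners after detergent mixes the cell's compartments, and an overexpressed, poorly cleaved precursor could meet EpCAM only at that stage. They might also be bridged by another protein or share a small detergent-resistant assembly. These possibilities would matter for a claim of direct binding in living cells. Our statement concerns direct or indirect association in extracts, and it holds under each of them.

That leaves simple stickiness, in which accumulated precursor settles with the beads or clings to any immunoglobulin. If so, the irrelevant antibody should recover it from the same lysate, and that lane is clear. Accidental recognition of GDF15 by the EpCAM antibody would not explain why the reverse pull-down, using a different antibody, brings down EpCAM. Agreement across three experiments also makes a stray washing or loading error unlikely.

Yes, with those results we could confidently conclude that the tagged GDF15 R193A precursor associates with EpCAM, directly or indirectly, in these Caco-2 extracts. The controls support the claim as worded, and we can go ahead with the modelling as planned.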